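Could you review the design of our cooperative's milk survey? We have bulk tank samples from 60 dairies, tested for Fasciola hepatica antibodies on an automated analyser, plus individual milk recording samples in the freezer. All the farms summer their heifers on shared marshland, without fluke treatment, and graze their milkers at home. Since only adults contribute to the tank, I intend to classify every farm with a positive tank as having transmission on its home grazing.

The tank contains adult milk, but its antibodies may reflect infections from the marsh. Untreated heifers can apparently retain a few flukes and remain positive through several lactations. This can involve much of a herd, so even selecting older cows would leave your classification uncertain.

First, obtain cohort histories covering grazing, dry periods and dosing.

Next, run the individual milks and keep the numerical results: S/P% = 100 × corrected sample absorbance / corrected positive-control absorbance. Plot these by age within each farm, and collect cow faeces for coproantigen or egg testing. A decline towards modest levels with little shedding favours carryover. Sustained high levels, strong antigen results and several shedders favour adult reinfection. Support for these patterns is limited, and serum thresholds should not be applied to milk.

Then verify your classifications by bleeding cows before turnout and retesting the negatives at housing, with faecal tests in winter or spring. Assign home transmission where they seroconvert and other exposures, including dry-cow grazing elsewhere, are excluded. Label unverified farms as provisional, and use the tanks to follow trends after control begins.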